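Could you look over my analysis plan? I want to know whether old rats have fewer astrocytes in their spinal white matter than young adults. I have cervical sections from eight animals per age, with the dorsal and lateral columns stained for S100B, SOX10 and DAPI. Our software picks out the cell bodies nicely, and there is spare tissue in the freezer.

First establish how many astrocytes S100B finds in each column at each age. In mouse lateral corpus callosum it can miss roughly a third, despite working well at the midline. Your tissue may differ, so co-stain spare sections for GFAP, S100B, SOX10 and DAPI.

Among SOX10-negative cells, divide the number carrying each astrocyte marker by the number carrying either. This coverage is an upper bound, since cells lacking both stay invisible. Choose the marker with high, similar coverage at both ages, even if it requires manual counting. Otherwise, reduced expression could pass for cell loss.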